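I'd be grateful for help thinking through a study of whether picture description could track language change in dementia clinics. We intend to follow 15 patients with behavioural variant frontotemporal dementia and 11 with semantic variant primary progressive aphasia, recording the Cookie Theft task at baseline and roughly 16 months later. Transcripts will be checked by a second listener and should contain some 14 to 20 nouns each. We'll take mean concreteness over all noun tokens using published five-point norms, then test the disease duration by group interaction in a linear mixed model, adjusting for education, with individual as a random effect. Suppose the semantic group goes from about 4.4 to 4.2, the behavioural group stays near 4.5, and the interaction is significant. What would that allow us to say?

The natural reading is that nouns become less concrete as semantic variant disease advances, with a trajectory different from that of the behavioural variant.

What could undo this is how little speech each score rests on. With about 17 nouns, replacing two words like "stool" and "cookie" with "thing" lowers the mean by roughly 0.2, your entire effect. Could chance word choices produce the result? They could easily do so in one patient. However, both groups give similarly short samples, chance choices push scores in either direction, and that scatter enters the error against which the interaction is tested. Short transcripts mainly cost you power. If patients consistently drift towards vaguer nouns, that is itself the language change you hope to detect.

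The reading therefore holds at the group level. You could say that picture description detects declining noun concreteness in the semantic group relative to the behavioural group, adjusting for education. Report the difference in slopes with its confidence interval, as support for developing the task as a progression measure.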